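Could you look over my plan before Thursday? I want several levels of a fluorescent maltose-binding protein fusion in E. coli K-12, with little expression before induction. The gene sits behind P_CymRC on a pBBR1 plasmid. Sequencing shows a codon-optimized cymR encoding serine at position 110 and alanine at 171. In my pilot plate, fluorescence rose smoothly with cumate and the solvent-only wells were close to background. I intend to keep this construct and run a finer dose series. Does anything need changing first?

Keep the construct and run your dose series. Rebuilding is worthwhile when P_CymRC comes with the evolved repressor CymR^AM, whose S110G and A171V substitutions raise uninduced expression and narrow the titration range on pBBR1. Your sequence already encodes both wild-type residues, so there is nothing to revert.

Titrate from a few micromolar to about 200 µM cumate alongside solvent-only wells, going higher if output is still rising. Calculate (fluorescence − blank fluorescence)/(OD600 − blank OD600), and choose working doses spread along the rising part of the curve.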